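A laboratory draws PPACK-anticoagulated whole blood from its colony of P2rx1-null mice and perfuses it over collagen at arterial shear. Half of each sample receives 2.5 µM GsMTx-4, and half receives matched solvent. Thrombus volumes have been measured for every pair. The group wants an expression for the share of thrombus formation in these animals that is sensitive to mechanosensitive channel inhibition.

The volume lost to an inhibitor reflects every working target that it acts on. Write the vehicle volume as C and the treated volume as G. In a simplified model, G = C × (1 − m) × (1 − p), where p is the fractional loss from GsMTx-4 acting on P2X1 and m is the loss from its remaining action.

In ordinary whole blood, p cannot be assumed to be zero. P2X1 promotes thrombus growth, and this dose lowers its calcium responses by around 40%. Isolating m then means adding 1 µM NF449 to both samples to silence the receptor.

These mice, however, lack P2rx1, the gene encoding P2X1. With no receptor to inhibit, p = 0, so G = C × (1 − m) and m = 1 − G/C.

The usual comparison is therefore right, and NF449 is unnecessary. Calculate 100 × (1 − G/C) for each mouse and summarise across animals. Report this as the GsMTx-4-sensitive percentage of vehicle volume in this strain, without assigning it to a particular channel.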